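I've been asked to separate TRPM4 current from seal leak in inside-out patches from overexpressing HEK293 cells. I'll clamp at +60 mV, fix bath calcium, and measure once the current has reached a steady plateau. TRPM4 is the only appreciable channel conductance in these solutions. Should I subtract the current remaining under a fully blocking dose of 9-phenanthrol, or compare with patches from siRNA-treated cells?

Most people would worry about rundown, but measuring on the plateau deals with that.

What catches my eye is defining a contribution by what a drug removes. That goes wrong if the drug also changes another input to the reading. In intact HGT-1 cells loaded with the sodium dye SBFI, the TRPM5 blocker TPPO at 500 μM raises the signal by itself, nicotine lowers it, and 9-phenanthrol overlaps the dye's spectrum, so knockdown has to lead there.

My patches offer no such second input. There is no dye, voltage and calcium are fixed, and no other channel carries appreciable current. Knockdown would only force me to compare different patches with different seals. I'll record the plateau, apply 9-phenanthrol, and subtract the remaining current within each patch as usual.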